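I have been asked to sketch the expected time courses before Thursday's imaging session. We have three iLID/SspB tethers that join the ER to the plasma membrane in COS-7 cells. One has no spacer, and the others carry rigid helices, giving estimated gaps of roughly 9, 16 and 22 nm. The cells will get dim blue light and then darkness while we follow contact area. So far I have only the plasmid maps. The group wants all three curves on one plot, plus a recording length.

My first instinct is to reason from effective concentration: a short tether keeps the partners close, so they should rebind and hold longest. That gives the wrong order. Lengthening a rigid spacer makes contacts form faster, spread into larger islands, dissolve more slowly and settle further above baseline. Extra reach might engage more tethers, but that mechanism is unproven.

So I will draw the 22 nm curve rising first, falling last and ending highest, with 16 nm in between. Scaling to the peak will not merge them. Their separation is something I must measure.

For the spacerless tether, I expect half-times of a minute or two going up and around six minutes coming down, much slower than the photoswitch relaxes. I will book an hour of recovery under non-activating illumination and extend it if the curves are still falling.

I need matched light and expression, since extra protein also enlarges contacts. Then I will fit A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free, and report ln2/k_off alongside the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the starting area.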